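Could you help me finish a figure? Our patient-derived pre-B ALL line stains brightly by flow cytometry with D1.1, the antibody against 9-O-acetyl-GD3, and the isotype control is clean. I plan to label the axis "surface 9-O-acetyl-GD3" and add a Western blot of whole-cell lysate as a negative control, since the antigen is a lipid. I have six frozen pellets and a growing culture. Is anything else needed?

Label the axis "D1.1 binding," and expect numerous bands on that blot. D1.1 recognizes a glycan, proteins may carry similar sugars, and protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer. Your staining may therefore overstate the ganglioside by an unknown amount.

Lyse pellets in 1% Triton X-100 at pH 7.4. Probe adjacent strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. Look near 100 kDa, where the band is attributed to sialylated nucleolin, and near 75 kDa. These sizes rest on limited evidence, so confirm the identity by immunoprecipitating nucleolin and blotting with D1.1.

Next, treat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Loss of probe binding only with active enzyme demonstrates O-acetylation. Test D1.1 separately, because its binding to proteins might not require that modification.

Save two pellets for lipid extraction without alkali, followed by thin-layer immuno-overlay or mass spectrometry. That panel can support a claim about the ganglioside itself.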